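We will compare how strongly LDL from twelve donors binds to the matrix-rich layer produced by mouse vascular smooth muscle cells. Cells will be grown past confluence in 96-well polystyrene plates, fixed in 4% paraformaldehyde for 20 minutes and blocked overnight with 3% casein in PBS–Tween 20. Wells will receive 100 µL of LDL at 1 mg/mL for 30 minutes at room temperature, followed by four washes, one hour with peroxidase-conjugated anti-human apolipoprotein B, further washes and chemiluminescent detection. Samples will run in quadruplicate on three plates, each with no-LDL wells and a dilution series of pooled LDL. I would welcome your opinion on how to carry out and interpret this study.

We are adapting an ELISA, which normally relies on a stable coating, blocked plastic and a ligand that survives washing. Let's see whether our cell layer meets those conditions. Formaldehyde mainly reacts with protein amines, so it anchors the layer while leaving the sulfated sugar chains that bind apoB largely intact.

LDL does adsorb to bare polystyrene, and no-LDL wells would not reveal that. Here, though, a post-confluent layer covers the floor, and the walls have seen serum and then overnight casein with Tween. To distort the donor ranking, the leftover sites would have to rival a whole layer of matrix. That is unlikely, and a few blocked cell-free wells given LDL will measure the background.

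Our ligand is also a lipid particle held largely by electrostatic contacts, so detergent or high salt could disturb it. We can rinse out the blocker, bind in detergent-free physiological buffer and keep wash timing uniform. At 1 mg/mL protein, apoB is roughly 2 µM, which could approach saturation and compress donor differences. Our pooled dilution series will show this, and we can lower the dose if it has flattened.

The study should work as a relative binding assay. We should use fresh, identically handled LDL matched for apoB, spread donors across plate positions and check that the layers survive washing. Then we subtract the no-LDL signal, normalise to pooled LDL on each plate and average the wells to obtain one value per donor. Higher values mean more LDL retained by the fixed cell and matrix layer under these conditions, rather than an affinity constant. If we want to attribute that retention specifically to proteoglycans, chondroitinase and heparinase treatment of a few wells will estimate their share.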